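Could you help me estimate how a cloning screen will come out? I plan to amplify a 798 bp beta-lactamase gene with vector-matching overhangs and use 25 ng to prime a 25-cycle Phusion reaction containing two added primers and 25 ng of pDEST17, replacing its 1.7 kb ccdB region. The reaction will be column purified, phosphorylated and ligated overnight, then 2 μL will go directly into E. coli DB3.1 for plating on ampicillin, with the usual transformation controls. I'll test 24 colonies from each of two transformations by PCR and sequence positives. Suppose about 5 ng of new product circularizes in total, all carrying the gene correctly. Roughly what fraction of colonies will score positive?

Expect only roughly 10 to 20% positives, about two to five per 24 colonies, and possibly fewer. Most colonies will contain unchanged pDEST17.

The parental plasmid needs no ccdB mutation to survive here, because DB3.1 carries a gyrase allele that makes it resistant to CcdB. There is also no DpnI digestion, the column retains the template along with the product, and both confer ampicillin resistance.

You therefore have up to 25 ng of parent competing with 5 ng of new circles. That is about one in six by mass, or slightly more by molecule because the product is smaller. Taking 2 μL changes the colony count but leaves this ratio alone. Template that remains supercoiled may transform better than the ligated product, lowering the fraction, while damage to it during cycling would raise it.

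Transform a CcdB-sensitive strain such as DH5α or TOP10 instead, ideally after digesting the PCR with DpnI. Given your assumption that the new circles are correct, most colonies should then be positive.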